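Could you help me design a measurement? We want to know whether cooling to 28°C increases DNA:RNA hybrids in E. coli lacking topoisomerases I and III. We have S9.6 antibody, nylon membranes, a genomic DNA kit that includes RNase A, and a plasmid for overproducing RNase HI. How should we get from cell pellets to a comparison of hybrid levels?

Start by asking what else your detector responds to. When two things feed one readout, crediting it all to one inflates the estimate, and a reagent blank misses the extra because it arrives with the sample. Purified yeast complex I, a respiratory enzyme, can carry a second enzyme that consumes the same substrate, making dead mutants look active.

Your passenger is double-stranded RNA. It can outlast the kit's RNase A and binds S9.6, so you might report cold-induced hybrids that are really RNA. Your plasmid can't settle this, since that RNA signal also drops when RNase HI is overproduced.

Identify the hybrid in the tube instead. For each strain and temperature, digest two 300 ng portions with about 2 units of RNase III for three hours at 37°C, including RNase H in one. Extract with phenol/chloroform, precipitate, and blot equal amounts together. Subtract each double digest, which should be almost blank, from its RNase III-only partner, and compare those differences between temperatures.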